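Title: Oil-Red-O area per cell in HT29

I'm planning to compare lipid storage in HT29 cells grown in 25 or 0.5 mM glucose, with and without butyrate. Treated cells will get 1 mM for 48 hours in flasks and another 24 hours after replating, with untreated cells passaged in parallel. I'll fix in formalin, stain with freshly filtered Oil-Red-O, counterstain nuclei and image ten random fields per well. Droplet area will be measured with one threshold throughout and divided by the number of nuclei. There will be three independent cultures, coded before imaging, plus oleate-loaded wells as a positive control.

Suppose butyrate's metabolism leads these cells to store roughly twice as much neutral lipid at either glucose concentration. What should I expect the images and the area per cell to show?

Expect more or larger red cytoplasmic droplets in the butyrate-treated cells, and a higher area per cell than in the matched untreated cells at both glucose concentrations. The increase should be roughly 1.6- to 2-fold. The oleate wells should stain strongly, and the untreated baselines may differ between the two media, so compare within each.

The range comes from measuring a projected area. Twice as many droplets of the same size give about twice the area, whereas the same droplets doubling in volume give about 1.6 times the area. Crowded, overlapping droplets would trim the increase a little further.

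Could three days of butyrate injure the cells enough to distort this? That would require a substantial share of the attached cells to be dying, shrunken or accumulating droplets through stress. For HT29, 1 mM is a mild dose that mainly slows growth and encourages differentiation, with extensive death more typical of several millimolar. Dead cells are also largely lost during replating and washing, and dividing by nuclei accounts for having fewer cells in a field. Any stress from low glucose itself is shared by the matched control. Toxicity is therefore unlikely to create or hide a difference of this size.

With coded samples and one threshold, the treated-to-untreated ratio should be above one in each medium, using your three cultures as the replicates.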